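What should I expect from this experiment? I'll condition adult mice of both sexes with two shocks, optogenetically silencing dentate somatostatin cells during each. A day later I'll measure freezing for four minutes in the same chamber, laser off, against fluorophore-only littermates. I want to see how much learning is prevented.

You're measuring learning after withdrawing something that was present while it happened. Such a condition can turn into a requirement for recall. Here the disinhibited granule cells probably join the memory preferentially, and chamber cues may not rouse them later. Freezing can be quite normal after this kind of dentate silencing, and if yours does drop, that could exaggerate how much learning you prevented.

The fear can reappear when you silence the same cells again. Not every lab gets the same result, so check before claiming failed formation. Ahead of your laser-off test, run two minutes off, three on and two off, with training light settings and no shocks, in both a novel chamber and the original, counterbalanced. If silencing retrieves a hidden memory, expect freezing to climb within about a minute in at least one chamber and subside afterwards. Confirm that this rise is absent in your fluorophore littermates and in opsin mice shocked without light.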